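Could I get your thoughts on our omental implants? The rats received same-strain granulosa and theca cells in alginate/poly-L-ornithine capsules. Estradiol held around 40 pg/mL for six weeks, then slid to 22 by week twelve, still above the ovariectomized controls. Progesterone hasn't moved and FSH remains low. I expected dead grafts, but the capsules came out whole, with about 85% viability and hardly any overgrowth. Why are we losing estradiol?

If you gelled with calcium, my best bet is the gel, possibly through calcification. Estradiol can fall in intact, viable capsules while progesterone holds and FSH stays low. This doesn't happen with every calcium alginate implant and the mechanism is uncertain, so check your explants for mineral with von Kossa. Next time, try gelling with strontium chloride, which may prevent both mineral and decline. Pilot the concentration, keep a calcium group, and measure estradiol weekly through day 90.

Steady progesterone with clean, viable capsules argues against rejection or general graft failure. But estradiol also needs thecal CYP17A1 and granulosa aromatase, so I'd consider these causes next.

1. The granulosa cells have luteinized or otherwise lost aromatase. Look for enlarged, lipid-rich cells with reduced Cyp19a1 and Fshr. Next time, use cells from immature rats without hCG exposure, and minimize serum and time in culture before encapsulation.
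2. The theca cells are supplying less androgen. They can lose CYP17A1 while still making progesterone, and overall viability can hide their selective loss. Fresher theca cells, or a higher proportion, would be the fix.
3. Gonadotropin drive is too low. Aromatase depends on FSH, which graft inhibin and steroids may be suppressing, so measure LH and inhibin in stored serum. If feedback is responsible, the graft may need no repair.

The quickest way to separate these three is to incubate freshly retrieved capsules for 48 hours with no additions, FSH plus LH (about 50 to 100 ng/mL each), androstenedione (about 100 nM), or all three. Measure estradiol and progesterone per unit DNA, ideally alongside newly made capsules. Rescue that requires androstenedione points to the theca, rescue by gonadotropins alone points to low drive, and poor output with everything points to the granulosa cells or the gel around them. If you only have fixed capsules, stain for aromatase and CYP17A1.

Before redesigning, rerun early and late sera together, because rat estradiol immunoassays are shaky in this range. Check uterine weights too, as 22 pg/mL is within the physiological range and may be enough for your endpoint. If you need more, implanting extra capsules is simplest, though it may not stop the decline. Adding bone marrow stromal cells may also help sustain estradiol output.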